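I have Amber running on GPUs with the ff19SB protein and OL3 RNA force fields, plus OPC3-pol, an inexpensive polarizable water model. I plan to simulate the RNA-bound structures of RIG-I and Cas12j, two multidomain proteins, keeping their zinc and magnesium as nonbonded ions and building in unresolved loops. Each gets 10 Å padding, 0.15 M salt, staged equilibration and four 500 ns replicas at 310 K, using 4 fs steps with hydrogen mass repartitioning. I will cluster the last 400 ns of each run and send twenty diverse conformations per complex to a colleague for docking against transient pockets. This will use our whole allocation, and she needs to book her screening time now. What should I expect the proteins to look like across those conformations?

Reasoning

Each complex gets 2 µs of sampling, enough for side-chain flips, loop rearrangements and modest hinge motions. The 4 fs step is routine with repartitioned solute hydrogens and should shift conformational energies very little. Nonbonded zinc can lose its proper coordination, but that would mainly distort a few dozen residues out of roughly 700.

The water acts on a much larger scale. ff19SB is normally paired with OPC, and its fixed charges already include average polarization. OPC3-pol can polarize further around charged groups, while the protein and RNA cannot respond to each other that way. This may favour hydration over salt bridges, hydrogen bonds and phosphate contacts. An illustrative bias of 0.1 to 0.2 kcal/mol across fifty contacts totals 5 to 10 kcal/mol, against thermal energy of 0.6 kcal/mol. That rivals the stability of a domain interface. Rebuilt loops provide easy starting points for unravelling, and 500 ns is long enough for it to spread.

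Padding of 10 Å leaves about 20 Å between periodic images. That is tolerable for a compact complex, but a domain moving outward by 10 to 20 Å would use most or all of it. Selecting for diversity then magnifies any damage. If only one replica in four came apart, its widely scattered frames could supply most of the twenty representatives, with artificial gaps resembling transient pockets.

The forecast is therefore a substantial risk of swollen, overly mobile proteins, with frayed helices, separated domains and loosened RNA, and possibly outright disintegration in some conformations. Cas12j, whose architecture leans heavily on its RNA, seems especially exposed. Excess movement is likely, though its severity is uncertain. Run production with ff19SB, OL3 and ordinary OPC instead, which should give folded, compact complexes with local pocket breathing. Before clustering, exclude frames that have lost native domain contacts, RNA contacts or metal coordination. The screening time should be booked against that ensemble.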